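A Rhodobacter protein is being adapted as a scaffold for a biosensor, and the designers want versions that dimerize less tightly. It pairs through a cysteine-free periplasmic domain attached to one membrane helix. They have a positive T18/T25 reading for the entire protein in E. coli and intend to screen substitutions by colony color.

The membrane helix confines both partners to a small volume. At equilibrium, dimer/monomer = M/Kd, where M is free monomer concentration. If confinement keeps M far above Kd, even weakened mutants remain mostly paired, and colonies stay blue. Lowering M should expose the differences.

Therefore, replace the tail and helix with T18 or T25, adding no signal peptide, so the whole periplasmic domain disperses through the cytoplasm. Verify that wild type signals, then compare pairs mutated in both partners.

This mechanism is plausible but unproven, so check hits by immunoblotting and full-length crosslinking.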